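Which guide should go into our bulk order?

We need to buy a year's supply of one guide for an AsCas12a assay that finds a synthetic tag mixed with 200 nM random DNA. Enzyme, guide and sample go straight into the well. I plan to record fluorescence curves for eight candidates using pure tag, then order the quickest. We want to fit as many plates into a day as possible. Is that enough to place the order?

Best answer: No, run the comparison with the random DNA present. It slows some AsCas12a guides severalfold more than others, so your winner on pure tag can lose in real samples. Guides whose first eight spacer bases are purine-rich are generally slowed least, and low GC there seems to help, so shortlist on those features. Run the shortlist in triplicate with your 200 nM background, subtract no-target controls, and find when each curve first passes half its maximum. Order the guide that gets there soonest.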